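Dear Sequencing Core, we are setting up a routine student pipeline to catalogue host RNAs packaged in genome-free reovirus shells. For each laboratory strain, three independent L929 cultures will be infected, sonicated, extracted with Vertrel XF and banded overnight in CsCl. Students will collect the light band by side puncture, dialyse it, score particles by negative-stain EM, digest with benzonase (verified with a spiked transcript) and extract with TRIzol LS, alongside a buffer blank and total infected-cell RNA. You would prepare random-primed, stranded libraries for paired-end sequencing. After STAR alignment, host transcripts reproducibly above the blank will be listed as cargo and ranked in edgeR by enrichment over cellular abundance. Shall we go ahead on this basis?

Calling a transcript cargo requires evidence that it was inside a shell, so it helps to consider what else could reach the library. Reagent contamination is covered by the buffer blank, and free RNA should be removed by benzonase. Some full virions may enter the light band during side puncture, but EM should reveal substantial carryover, and their genomes will yield viral reads that are readily separated from host reads.

The harder problem is host RNA protected outside the shells. Empty particles band at roughly 1.30 g/mL, close to the density of protein-rich cellular material. Vertrel removes much of the membrane, and CsCl disrupts or separates many ribonucleoproteins, so the amount remaining may be small. However, genome-free shells probably contain very little RNA themselves, and even traces sheltered in aggregates or bound to capsids could dominate a sensitive library.

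Your controls would all look satisfactory in that case. A naked spike is digested much more easily than protein-bound RNA, the blank never contained cells, and EM scoring does not locate RNA. Independent cultures would reproduce the same background. Ranking against total cellular RNA could even promote it, because nuclease-resistant species would look selectively enriched.

I would go ahead after adding two controls to a pilot. First, process mock-infected cells identically, collect the same density fraction even though no band is visible, and use that as the background, with an equal spike added at extraction to make amounts comparable. Second, because mock cells lack infection-induced aggregates, treat part of each shell preparation with mild detergent and limited protease before benzonase, confirming by EM that the inner shells remain intact. Transcripts that exceed the mock and survive this treatment can be listed as probable cargo. I am unsure how large the background will be, but fairly confident that the present design could mistake it for packaging.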